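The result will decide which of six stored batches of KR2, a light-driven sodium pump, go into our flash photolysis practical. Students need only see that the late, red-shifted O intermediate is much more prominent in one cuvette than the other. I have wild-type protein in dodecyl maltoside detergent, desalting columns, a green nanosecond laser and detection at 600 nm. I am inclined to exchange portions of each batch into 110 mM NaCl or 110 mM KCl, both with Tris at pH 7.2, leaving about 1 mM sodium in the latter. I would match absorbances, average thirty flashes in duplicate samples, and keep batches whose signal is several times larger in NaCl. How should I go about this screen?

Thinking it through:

The 1 mM sodium left in the KCl cuvette deserves the first look, because KR2 does not switch cleanly between sodium and proton pumping. The two ions compete for uptake, and although protons are favoured several thousandfold, at pH 7.2 they are only about 60 nM. Sodium outnumbers them roughly sixteen thousand to one, so a good share of our KCl sample could still pump sodium.

What students see, though, is how much O accumulates, which depends on how fast it forms relative to its decay. At 110 mM sodium it forms in about a millisecond, and at 1 mM that route should be up to a hundred times slower. If we take an illustrative O lifetime of ten milliseconds, peak occupancy falls from about three quarters of the cycling molecules to under a tenth. Even with a thirty millisecond lifetime, the contrast is about fivefold. Residual sodium should therefore give a low, broad hump that leaves the demonstration intact.

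Slower cycling in KCl could matter during averaging, since flashes arriving before recovery would shrink that signal. But we will see whether each trace returns to baseline, and thirty flashes take only minutes even when spaced several seconds apart. Tris also drifts by about 0.03 pH units per degree, but a few degrees would change the proton concentration by only about a quarter, far too little to rival 110 mM sodium.

Storage could have left some protein inactive. Since both portions come from one batch, that loss should scale both signals together and cancel in the ratio. A badly damaged batch would give little signal above noise in either salt and fail, which is what we want.

We can be fairly confident in running the screen as proposed. We exchange into the two buffers, match absorbances, average thirty flashes in duplicate, and keep the batches whose peak at 600 nm is several times larger in NaCl.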